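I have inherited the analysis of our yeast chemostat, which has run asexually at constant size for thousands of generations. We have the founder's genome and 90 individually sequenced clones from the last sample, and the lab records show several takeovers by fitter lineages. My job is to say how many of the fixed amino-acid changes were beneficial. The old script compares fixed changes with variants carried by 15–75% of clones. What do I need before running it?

Without recombination, sweeps fix mildly harmful passengers, and high-frequency variants record this. Dropping those variants would probably inflate my answer.

I need a = kA − kS × PA/(PS + 1), with k counting fixations, P polymorphisms, A non-synonymous and S synonymous.

First I'll check whether PA/(PS + 1) is clearly larger below 15% than at 15–75%. Given our sweeps, that suggests hitchhiking, so I'd count everything unfixed from 15% upward. If competing beneficial clones dominate instead, the old window stays. If background selection dominates, both windows may undercount. I'll report both.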